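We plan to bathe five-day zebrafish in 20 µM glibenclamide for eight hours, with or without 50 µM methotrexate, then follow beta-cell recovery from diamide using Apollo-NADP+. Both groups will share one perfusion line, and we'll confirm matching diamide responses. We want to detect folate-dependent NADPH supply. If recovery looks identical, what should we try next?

Best answer: Uneven oxidant delivery is the usual suspect, but your matched responses would exclude it.

Look instead at the inhibitor being present while the response develops. A long exposure can disable a neighbouring process too, hiding the one you meant to expose. Bafilomycin, used to stop lysosomal digestion, can strand proteins in the Golgi, probably by blocking acidification there, so their delivery to lysosomes is underestimated.

Your neighbouring process may be NAD kinase, which makes NADP+. Stress appears to enlarge that pool and recruit folate cycling to reduce it. If prolonged methotrexate prevents the enlargement, no surplus remains oxidised, and you would wrongly dismiss folate.

Whatever the mechanism, co-treatment throughout erases the effect. Keep all eight hours of glibenclamide, but add methotrexate or vehicle only for the last hour, using 10 to 15 fish each. Record five minutes of baseline, five in 10 mM diamide and ten of washout. Then subtract anisotropy at five minutes from that at twenty. Expect methotrexate to leave the plateau below baseline, with no detectable change in half-time.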